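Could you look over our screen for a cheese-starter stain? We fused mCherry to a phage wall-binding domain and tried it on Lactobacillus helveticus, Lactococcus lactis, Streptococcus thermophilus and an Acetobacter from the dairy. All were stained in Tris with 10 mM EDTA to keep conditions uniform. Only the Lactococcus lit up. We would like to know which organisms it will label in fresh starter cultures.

Your three dark organisms are unresolved for now. EDTA can disrupt S-layers, which L. helveticus commonly carries, and release lipopolysaccharide from Acetobacter. It may have removed a ligand that fresh cells will display.

Divide each washed exponential-phase culture in two, even those you expect to be negative. Start with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for one hour at 37°C, adding 10 mM EDTA to one half only. Wash twice and score cells that look intact by phase contrast. Include mCherry alone and a binding-site mutant that you have confirmed is dark on the phage's host.

Build your list from the untreated halves. An organism labeled only there counts as a binder. Signal in both halves fits an anchored ligand, while a gain with EDTA suggests masked or occupied sites. Two dark halves support no detectable binding to that strain.

The evidence for such losses is qualitative and limited to one SLH domain, so your pairs will have to show whether this probe is affected.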